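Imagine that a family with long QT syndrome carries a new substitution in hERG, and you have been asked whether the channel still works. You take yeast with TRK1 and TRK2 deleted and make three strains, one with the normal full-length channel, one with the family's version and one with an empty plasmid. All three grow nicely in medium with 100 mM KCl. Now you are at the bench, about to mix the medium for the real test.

How much potassium goes in? Many of you will say one millimolar or less, because that works for good uptake proteins. You would get three flat lines. Yeast sits at something like minus 200 millivolts, where we think hERG is mostly closed. It gives the cell only a small lift, so you must hold the cell just short of growing unaided. That usually means five to ten millimolar. If you need one number, take 7.5.

Better still, measure it. Wash your normal-channel and empty-plasmid cells well, and start them at OD 0.05 in inducing medium at pH 6.0, with no potassium in the buffer. Add 0, 1, 2, 5, 7.5, 10, 15, 20, 30 or 100 millimolar KCl, and watch for four or five days at room temperature. Plot the natural log of blank-corrected OD against time. Where do the slopes reliably differ most, with the empty plasmid still nearly flat? Test the family's variant there.

Labs disagree on how well this works, so check that a known dead allele fails where the normal channel grows.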